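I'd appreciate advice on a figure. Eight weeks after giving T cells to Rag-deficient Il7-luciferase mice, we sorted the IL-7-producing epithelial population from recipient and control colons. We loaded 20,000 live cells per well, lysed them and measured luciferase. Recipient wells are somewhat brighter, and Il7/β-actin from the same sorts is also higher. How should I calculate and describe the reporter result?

Most people would divide background-subtracted recipient light by control light, and that is right here. Trouble arises with whole organs, where T cells consume IL-7, shrink the overgrown epithelium and dim the image. Normalized qPCR largely cancels that loss and can rise as IL-7 receptor-dependent repression apparently eases. Loading equal cell numbers has already fixed producer number. Average the wells for each mouse, compare groups, and report higher reporter activity per cell. Since laboratories disagree about this response, check that it holds in an independent cohort.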